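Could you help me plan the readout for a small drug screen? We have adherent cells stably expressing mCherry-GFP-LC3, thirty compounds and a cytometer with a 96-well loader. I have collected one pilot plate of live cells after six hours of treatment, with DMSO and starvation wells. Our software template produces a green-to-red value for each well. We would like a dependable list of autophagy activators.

Replace the template's single value with separate GFP and mCherry scores, each corrected against identically treated cells expressing mCherry-GFP without LC3. Lysosomal breakdown can remove almost as much red signal in six hours as quenching removes green, leaving a real activator with a nearly normal ratio.

1. Build that control line and include it for every compound.
2. Check the timing by starving both lines for increasing periods. Not every lab finds early mCherry loss, so establish whether and when yours exceeds noise.
3. In the screen, normalise each channel's well median to that line's DMSO wells on the same plate. Divide the LC3 result by the control result, then subtract the quotient from one. Green gives autolysosome formation, and red gives degradation.
4. Plot one score against the other, drawing thresholds from DMSO variation across at least three independent experiments.
5. Pick candidates by GFP loss, and read accompanying mCherry loss as support for complete flux.
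6. Retest across doses. Both losses should be largely blocked by bafilomycin A1 and survive brief proteasome inhibition. Finish with LC3 immunoblots with and without bafilomycin.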